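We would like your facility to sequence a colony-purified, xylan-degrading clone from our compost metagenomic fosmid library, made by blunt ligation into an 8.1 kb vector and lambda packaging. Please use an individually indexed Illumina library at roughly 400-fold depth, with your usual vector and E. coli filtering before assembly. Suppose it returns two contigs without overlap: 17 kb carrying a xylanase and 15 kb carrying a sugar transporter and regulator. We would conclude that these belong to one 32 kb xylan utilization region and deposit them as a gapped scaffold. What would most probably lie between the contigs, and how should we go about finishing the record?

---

At 400-fold depth, a simple coverage gap is unlikely, although extreme base composition or a long repeat could break the assembly. Colony purification and individual indexing make a mixture of clones unlikely too. Two unrelated fragments ligated directly together would assemble straight through their junction, so that kind of chimera would not explain the break.

The filtering matters more, because it erases sequence that is physically present. Removing one vector copy from a circular fosmid should leave one contig. Two contigs suggest that something was removed at a second position. This could be a host insertion sequence, a native stretch resembling E. coli, or another copy of the vector.

Packaging provides a check, since lambda accepts roughly 38 to 52 kb. Both contigs plus one vector total 40.1 kb, which fits. However, both contigs plus two vectors total 48.2 kb, almost exactly the length of lambda. Blunt ligation can produce alternating vector and insert pieces, and neither fragment would be packageable alone with one vector. Such a clone would give these same two contigs even if they came from different organisms. A transporter and regulator are too common to establish linkage to the xylanase.

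The gap therefore most probably contains filtered sequence. A second vector copy is the tentative favorite, with a host insertion sequence a serious alternative, especially if the inserts were tightly size selected.

The scaffold should wait until the unfiltered reads have been examined at all four contig ends. Four vector junctions, with vector depth about twice insert depth, would indicate two separate inserts. Only two would leave an internal gap that the restored reads may close. Long reads spanning the fosmid should then confirm the structure. If vector separates the contigs, they should be deposited as two independent sequences, with no claim of a 32 kb utilization region.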